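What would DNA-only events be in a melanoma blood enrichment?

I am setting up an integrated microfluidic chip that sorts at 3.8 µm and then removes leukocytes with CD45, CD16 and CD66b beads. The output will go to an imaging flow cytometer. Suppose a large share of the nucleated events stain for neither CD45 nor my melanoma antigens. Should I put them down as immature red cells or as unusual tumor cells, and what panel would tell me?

Expect most of them to be bare nuclei. When melanoma or healthy blood goes through that type of enrichment, bare nuclei make up around half of all nucleated background. They outnumber residual leukocytes and greatly outnumber erythroblasts. Both of your proposed labels assume that a DNA signal means a whole cell, but the dye stains nuclei regardless of whether the cell is intact.

The most useful change is to add concanavalin A, which gives these events a positive identification.

1. Concentrate the chip product 50-fold, to about 100 µL.
2. Stain it with DRAQ5, fluorescent concanavalin A, your melanoma antibodies, and antibodies against CD45/CD16, glycophorin A and CD41.
3. Run it on the imaging cytometer without further preparation, collecting brightfield too.
4. Gate on events that have DRAQ5 and lack melanoma markers.
5. Call an event a bare nucleus when it has concanavalin A and lacks CD45/CD16, glycophorin A and CD41.
6. Call it a leukocyte when CD45/CD16 is the only one of those four stains present, and an erythroblast when glycophorin A is the only one.
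7. Call it a megakaryocyte when it has only CD41, in a continuous pattern, and the brightfield shape agrees. Punctate CD41 means platelets are stuck to something else.
8. Divide each class count by the total from step 4. The four classes should together cover more than 90%.

One possible reason for so many nuclei is that they are big enough to sort with nucleated cells but lack the surface antigens your beads need. Another is that cells break during or after sorting. The panel counts them in either case.

Build the concanavalin A gate into your template from the first run, report its contents as bare nuclei, and save any search for unusual tumor cells for the intact events left outside all four classes.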